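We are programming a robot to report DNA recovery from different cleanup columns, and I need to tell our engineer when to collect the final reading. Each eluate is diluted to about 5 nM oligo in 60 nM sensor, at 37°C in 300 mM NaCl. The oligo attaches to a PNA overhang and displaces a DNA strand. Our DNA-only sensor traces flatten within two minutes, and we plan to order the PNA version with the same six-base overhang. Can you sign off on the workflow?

Change the overhang to ten bases and provisionally allow 45 minutes, or unfinished reactions could pass for poor recovery. Displacement from PNA keeps speeding up beyond six bases, yet even at ten it only nears 10⁵ M⁻¹s⁻¹, about a tenth of the all-DNA rate. Reaching 90% signal takes 2.3/(kR), where R is your 60 nM sensor. That means six minutes optimistically, or 21 minutes with k at 3 × 10⁴ M⁻¹s⁻¹. Your sequence may differ, so follow pure oligo for an hour against a fully reacted control before fixing the robot's delay.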